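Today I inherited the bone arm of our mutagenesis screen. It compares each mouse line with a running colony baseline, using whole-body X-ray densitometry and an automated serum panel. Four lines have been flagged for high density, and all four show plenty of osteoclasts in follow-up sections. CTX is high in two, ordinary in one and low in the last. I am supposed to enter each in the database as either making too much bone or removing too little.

Sorting by CTX would be quick, but it can run two to three times normal in mice whose osteoclasts hardly resorb, probably because the enlarged surface holds so many cells. Automation changes nothing about that. Dividing by TRAcP 5b is poorly validated here, and a trafficking fault could reduce TRAP secretion too. All four lines need their resorption measured directly, against their own littermates.

1. I will inspect the cavities by microCT. Wherever bone fills them, I will use spleen precursors for both genotypes, about six mice each. I must harvest early, as severe mutants may die by three to four weeks.
2. Before seeing mutant results, I will set a margin from wild-type variability.
3. I will plate one million splenocytes per well in 24-well plates with 25 ng/ml M-CSF and 50 ng/ml RANKL, feeding on alternate days. Mineral-coated wells get seven days. They show only mineral dissolution, so I will also run longer cultures on bone slices and measure medium CTX for collagen digestion.
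4. I will count multinucleated TRAP-positive cells in parallel wells, strip the assay wells with 10% bleach, and measure resorbed area.
5. I will calculate resorption per osteoclast for each mouse, then each line's mutant/wild-type ratio and confidence interval.

If osteoclasts form and the interval sits below the margin, I will enter defective resorption regardless of serum. Rudimentary ruffled borders would back that up. An interval crossing the margin means more animals, and poor osteoclast formation means a differentiation problem.

An interval above the margin on bone shows intrinsically functional cells, although something in the animal could still restrain them. I will enter excess formation only with positive evidence, such as a raised rate on calcein labeling.

Finally, thick osteoid or cupped metaphyses would prompt me to check calcium, parathyroid hormone and gastric pH for superimposed rickets. An osteoclast-specific knockout could then separate the stomach's contribution.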